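**Confirming p38 inhibition in Rothmund–Thomson fibroblasts**

In young, cycling Rothmund–Thomson syndrome (RTS) fibroblasts grown in the p38 inhibitor SB203580 at 2.5 μM, phospho-HSP27 (Ser82) does not fall. Yet the activated band of MK2, the kinase linking p38 to HSP27, disappears. Relying on phospho-HSP27 alone could lead you to discard a working treatment or raise the dose at the expense of selectivity. Phospho-p38 is no substitute, because it rises in these treated cells.

The cause isn't established. A route independent of p38 and MK2 may phosphorylate HSP27, or residual pathway activity too weak to show as an MK2 band may sustain it.

**Read the MK2 band shift**

1. Grow each strain in 2.5 μM SB203580, refreshed daily, alongside a DMSO control. Harvest young, cycling cells.
2. Blot for total MK2 and find the doublet in the DMSO lane. Without it, the test is inconclusive.
3. Identify the activated band, since MK2 isoforms can also form a doublet. It should run higher, strengthen after anisomycin (30 μM, 45 minutes) and vanish in phosphatase-treated lysate.
4. Look for loss of that band under SB203580, with the lower band retained. This shows that the drug is acting, though not that inhibition is complete. If the activated band remains, check the drug and dosing.

Don't raise the dose to remove persistent phospho-HSP27, because higher doses risk inhibiting other kinases, such as JNK.

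**Testing for residual p38 activity**

If residual activity would change your conclusion, find a dose of an unrelated p38 inhibitor, such as VX-745 (try 1 μM), that blocks anisomycin-induced HSP27 phosphorylation in normal cells. Grow replicate RTS cultures for three days in DMSO, SB203580, or both inhibitors. Compare phospho-HSP27 relative to total HSP27.

If SB203580 alone lowers it, either readout works. A fall only with both suggests partial inhibition, so confirm key results under the combination. Persistence favors an independent route without proving complete inhibition, so keep using MK2.

**Choosing a readout for your cells**

The mismatch occurs in unstimulated, RECQL4-mutant primary RTS fibroblasts. It isn't established for every RTS strain, senescent or telomerized cells, other disorders or cell types, other doses or inhibitors, or acute stimulation. In normal fibroblasts such as AG16409, phospho-HSP27 falls along with activated MK2, though from a weaker baseline.

Keep phospho-HSP27 for normal or patient strains where it clearly falls with activated MK2 under your dosing schedule, or when HSP27 phosphorylation is itself your question. Otherwise, confirm drug action in RTS fibroblasts with the MK2 band shift.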